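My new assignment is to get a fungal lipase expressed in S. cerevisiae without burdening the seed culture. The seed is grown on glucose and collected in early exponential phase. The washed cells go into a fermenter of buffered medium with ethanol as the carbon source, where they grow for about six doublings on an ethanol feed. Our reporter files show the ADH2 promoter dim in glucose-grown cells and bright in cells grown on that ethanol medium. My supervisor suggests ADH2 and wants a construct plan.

A reporter reading describes a promoter under the culture history in which it was measured. That causes trouble when ethanol-grown cells are used to predict an unfed glucose batch in minimal medium. There, cells are left consuming their own ethanol, ADH2 can fall short by well over tenfold, and I would begin with SSA1 for a two-day run or HXT7 for a one-day run.

Our production cells, however, grow for generations on supplied ethanol. That is the condition our reporter files describe, so they apply, and I will use ADH2 as suggested. The rest is routine construct checking.

1. I will integrate ADH2-lipase and ADH2-GFP in separate strains, at the same locus and with the same terminator. A TEF1-GFP strain will be my benchmark, and the untransformed parent will supply the background.

2. I will run the normal seed and ethanol-fed stages. A glucose assay at transfer will confirm that the seed is still under repression, and ethanol assays will confirm that the feed keeps up.

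3. I will sample the seed, the transfer and several points up to harvest, reading 5,000 to 10,000 cells on the cytometer immediately each time.

4. From mean fluorescence and mean forward and side scatter, I will work out N = FL / sqrt(FSC × SSC). Percent above autofluorescence is then 100 × (N / Nref − 1), with the parallel parent culture providing Nref. I am looking for little signal in the seed and a high absolute signal in the fermenter, remembering that GFP shows accumulated protein.

5. I will measure growth and lipase titre in the producer, since a vigorous culture does not by itself show that enzyme is being made.

Nothing here calls for a wider promoter screen. I can order the ADH2 construct today.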